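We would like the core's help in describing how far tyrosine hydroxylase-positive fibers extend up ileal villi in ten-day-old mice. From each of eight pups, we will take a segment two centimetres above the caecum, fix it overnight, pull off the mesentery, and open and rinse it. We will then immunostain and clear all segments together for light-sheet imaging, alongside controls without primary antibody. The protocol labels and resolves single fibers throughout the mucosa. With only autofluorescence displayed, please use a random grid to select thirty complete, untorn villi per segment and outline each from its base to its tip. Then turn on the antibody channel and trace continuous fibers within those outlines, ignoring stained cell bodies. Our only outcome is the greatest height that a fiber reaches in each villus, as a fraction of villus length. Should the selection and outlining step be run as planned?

The easiest way to bias this measurement would be to favour villi with striking fibers, or to let a fiber's end influence where we draw the tip. Your random grid, used with the antibody channel hidden, prevents both. That leaves us relying on autofluorescence to show the whole villus accurately.

At ten days, ileal enterocytes contain large vacuoles for digesting milk, and their contents can fluoresce strongly. Those cells cover the villus, however, so their signal should help mark its shape, and a few micrometres of uncertainty at the surface is small against its length. Bright granules might confuse a measurement of total staining, but you are tracing continuous fibers in the core beneath the epithelium, with single fibers resolved and controls without primary antibody for comparison.

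The base deserves a thought as well, because crypts are still shallow at this age and make a less obvious landmark than in adults. In a three-dimensional image, we can still see where each villus rises from the floor between its neighbours. Small errors there have a limited effect. For example, if a fiber reaches 200 micrometres up a 250-micrometre villus, drawing the base ten micrometres too high changes the fraction from 0.80 to about 0.79.

Could keeping only untorn villi give an unrepresentative sample? It could if handling destroyed many of the tallest, but you fix the tissue before opening and rinsing it, which makes extensive damage unlikely. A villus without its tip also has no usable length. Pulling off the mesentery severs incoming sympathetic nerves, but their fixed endings cannot then retract or degenerate. Nor should a randomly chosen villus lie beyond the antibody's reach, given that your protocol labels the full mucosa.

I see nothing here that warrants changing the step, and I am confident it suits your outcome. We will select and outline the villi as planned. When you report the uncertainty, treat the eight pups as the independent units, since the thirty villi from each share an animal.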